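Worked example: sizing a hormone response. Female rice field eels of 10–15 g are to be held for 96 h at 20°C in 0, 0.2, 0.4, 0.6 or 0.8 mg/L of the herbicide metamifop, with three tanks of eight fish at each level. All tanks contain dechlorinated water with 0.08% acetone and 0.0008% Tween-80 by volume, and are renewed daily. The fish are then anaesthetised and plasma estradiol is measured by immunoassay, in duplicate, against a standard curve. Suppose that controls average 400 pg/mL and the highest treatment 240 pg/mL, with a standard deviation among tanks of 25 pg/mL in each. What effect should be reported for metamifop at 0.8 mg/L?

The difference between the means is 400 − 240 = 160 pg/mL, or 40% of the control value. The tank is the experimental unit, so the standard error of that difference is 25 × √(2/3), about 20 pg/mL. Using these two groups, with four degrees of freedom, the 95% confidence interval is approximately 103 to 217 pg/mL.

The carrier deserves consideration, because 0.08% acetone exceeds the commonly recommended solvent limit of 0.01%, and solvents or surfactants can affect fish physiology. However, every tank receives the same acetone and Tween-80, including the controls. An additive shift in baseline therefore cancels from the absolute difference, and a proportional shift cancels from the percentage. To create the result, the carrier would have to interact strongly with metamifop, lowering estradiol substantially only when the herbicide was present. Tween-80 might modestly alter uptake, but nothing here suggests an interaction of that size. The lack of a water-only group leaves the carrier's own effect unknown without confounding this comparison.

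The effect to report is that 96 h of exposure to a nominal 0.8 mg/L of metamifop lowered plasma estradiol by 160 pg/mL (95% confidence interval about 100 to 220 pg/mL), a 40% reduction relative to the carrier-matched control, with three tanks per group. No correction for the carrier is needed.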